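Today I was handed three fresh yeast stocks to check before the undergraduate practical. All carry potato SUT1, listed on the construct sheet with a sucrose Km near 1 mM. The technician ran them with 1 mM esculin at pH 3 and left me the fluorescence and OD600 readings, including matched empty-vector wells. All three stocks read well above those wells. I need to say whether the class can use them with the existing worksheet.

Is there any reason to change the substrate concentration? There would be with a low-affinity carrier such as SUT4, which can be functional yet read at empty-vector level in 1 mM esculin. In that case I would try 8 mM at pH 5 and confirm uptake by sucrose competition. Labs have had mixed results with that adjustment, so anyone using it should check it against their own vector control.

These stocks carry SUT1, though, the high-affinity type that the usual assay suits. Taking the sucrose Km as a rough guide, S/(Km + S) is 1/(1 + 1), or about half the maximum rate. The clear signal in the technician's wells agrees with that, and pH 3 is right for this protein too. I have no reason to use more esculin.

I will divide each fluorescence value by its OD600, subtract the normalized empty-vector mean and look over the replicates as usual. Every stock that remains clearly positive goes to the class, and the worksheet stays at 1 mM.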